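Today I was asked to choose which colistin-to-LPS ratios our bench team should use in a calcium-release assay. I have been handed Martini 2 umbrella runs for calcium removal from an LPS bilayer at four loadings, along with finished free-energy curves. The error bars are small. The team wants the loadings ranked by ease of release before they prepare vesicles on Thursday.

My ranking could come out upside down if these patches froze as calcium left, which colistin encourages in Martini 2. Small errors might just mean nothing moves. I'll map calcium, core sugars and headgroup water, averaging each window's closing microsecond, and compare phosphate positional fluctuations with unbiased, drug-free LPS. Pinpoint water density plus reduced fluctuations will flag freezing. I can rank only where all four stay mobile, and provisionally until checked atomistically, since this safeguard is unvalidated. Without that shared range, or if the order follows freezing, I'll recommend assaying every ratio.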